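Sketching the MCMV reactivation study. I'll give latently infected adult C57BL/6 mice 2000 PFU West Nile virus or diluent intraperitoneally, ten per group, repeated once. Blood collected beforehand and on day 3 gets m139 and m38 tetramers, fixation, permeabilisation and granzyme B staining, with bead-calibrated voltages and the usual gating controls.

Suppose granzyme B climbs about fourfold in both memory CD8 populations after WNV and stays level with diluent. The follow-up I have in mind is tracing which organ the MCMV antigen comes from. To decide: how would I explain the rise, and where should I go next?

Using T cell activation to report antigen works best in settings such as peptide restimulation, where cognate antigen is the only thing that changes. It relies on the marker responding only to the T cell receptor, and granzyme B in a mouse three days into WNV infection doesn't meet that condition. Type I interferon and IL-15, helped by IL-12 and IL-18, can induce it in memory CD8 cells without any antigen. Tetramers tell you what the cells recognise, but not what activated them.

This bystander response is large and fast enough to account for your whole result. Severalfold increases within a few days are plausible, and both m139 and m38 cells would be expected to respond together. Diluent mice lack both the inflammation and any reactivation it might cause, so they can't separate the two. Beads and gating controls only establish that the rise is real.

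Cross-reactivity with WNV is another possibility, but it would need to involve large fractions of two populations with unrelated specificities, so I would set it aside.

I would explain the rise as most likely cytokine-driven bystander activation, and hold off on tracing organs. Reactivation remains possible, but this readout gives little evidence for it. Next, put memory cells of an irrelevant specificity, such as congenically marked OT-I memory cells, into latently infected mice and repeat the challenge. I expect their granzyme B to rise too. Alongside that, use Nur77 staining or a reporter over days 1 to 3 to look for recent receptor signalling, since CD69 is also cytokine-inducible. Tetramer-negative memory cells offer a quick first look, although they include other MCMV specificities. An organ search becomes worthwhile if MCMV-specific cells show selectively increased receptor signalling, or if lytic MCMV transcripts or infectious virus rise above the levels in diluent-treated latent mice.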